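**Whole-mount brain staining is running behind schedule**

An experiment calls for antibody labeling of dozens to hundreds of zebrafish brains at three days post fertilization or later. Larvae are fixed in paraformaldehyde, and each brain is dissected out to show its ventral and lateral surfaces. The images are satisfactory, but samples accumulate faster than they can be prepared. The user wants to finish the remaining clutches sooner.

**Cause:** Dissection takes about five minutes per larva, and batching cannot reduce that.

**Remedy:** Switch fresh larvae to trichloroacetic acid (TCA), which lets collagenase loosen the body while sparing the brain. Material already in paraformaldehyde may not respond.

1. Fix anesthetized larvae for several hours at room temperature in 2% TCA in PBST (phosphate-buffered saline, or PBS, with 1% Triton X-100).
2. Wash well, then rock for 10–20 minutes in PBS containing 1 mg/mL collagenase.
3. At the first sign of disintegration, or at 20 minutes, rinse repeatedly in PBST.
4. Swirl gently in a dish of PBST, then gather the freed brains for blocking and staining.

**Check:** Yields and the upper age limit are unmeasured, so begin with a small batch and count the intact brains. Look for unbroken tubulin-stained tracts. Reduce digestion if brains break.

**Exceptions:** Antibodies to GFP and acetylated tubulin work well, but others need testing against paraformaldehyde controls. Keep dissecting if you need native fluorescence, bright-field anatomy or a TCA-sensitive antigen.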